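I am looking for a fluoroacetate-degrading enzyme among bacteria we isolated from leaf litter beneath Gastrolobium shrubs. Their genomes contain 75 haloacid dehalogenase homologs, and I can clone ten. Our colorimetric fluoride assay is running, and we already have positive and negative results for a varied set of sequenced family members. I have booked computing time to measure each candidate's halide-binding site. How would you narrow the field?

The color in your wells reflects fluoride released by a whole enzyme, whose substrate preference depends partly on its C-terminal tail and other residues beyond the binding site. Simulated site dimensions do not reliably sort positives from negatives, and clades are no dependable substitute. Spend the computing time on a random forest instead. Align all sequences without clipping their ends, one-hot encode variable positions, and train on your existing results. Clone eight dissimilar candidates with high predicted probabilities and two with lower ones. Support for this strategy is still preliminary, so let your assay decide.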